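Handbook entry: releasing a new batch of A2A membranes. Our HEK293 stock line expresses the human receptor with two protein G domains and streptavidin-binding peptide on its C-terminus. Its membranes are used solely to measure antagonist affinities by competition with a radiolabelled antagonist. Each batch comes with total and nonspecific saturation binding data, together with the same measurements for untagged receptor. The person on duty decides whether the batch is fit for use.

Approval usually rests on antagonist binding, which cannot reveal the roughly twentyfold loss of cAMP potency caused by this tail cassette. That matters when agonist responses are studied. These membranes serve only for antagonist affinity, which is preserved, so proceed normally.

1. Subtract nonspecific binding to isolate the receptor signal.
2. Fit B = Bmax × L/(Kd + L), where L is free radioligand concentration, to obtain affinity and receptor density.
3. Release the batch if Kd matches the untagged value and Bmax gives adequate signal, since the assay depends on these.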